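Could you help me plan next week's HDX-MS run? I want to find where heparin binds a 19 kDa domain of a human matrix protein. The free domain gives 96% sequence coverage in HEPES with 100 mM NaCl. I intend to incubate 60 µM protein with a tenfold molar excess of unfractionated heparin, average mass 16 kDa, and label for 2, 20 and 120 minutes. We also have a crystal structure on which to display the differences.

The biggest change I would make is to reverse the excess. A 16 kDa chain can gather several copies of your domain through loosely specific charge contacts and may encourage aggregation. Even at equal molarity, you could see protection everywhere and lose much of that coverage. Calculating occupancy will predict neither problem.

1. Make your lead sample at five proteins per chain, with a 2:1 sample and free protein beside it. Use heparin in mg/mL = protein in µM × chain mass in kDa / (1000 × ratio). Your incubations need 0.192 mg/mL for 5:1 and 0.48 mg/mL for 2:1.

2. Establish that the complex forms in the actual labeling buffer, for instance by size exclusion. Your NaCl will weaken the interaction.

3. Add 10- and 30-second labels. With heparin in short supply, the difference could be gone by two minutes.

4. Pilot all three samples in deuterium, comparing peptide recovery, isotope envelopes and uptake. An ordinary digest cannot tell you whether the whole domain has become protected. Inspect any bimodal peptides individually, as they could reflect aggregates, tight complexes, or free and bound protein together.

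5. Settle on the least heparin that yields confined protection and good coverage across replicates. A partial reduction, perhaps a third, can be enough. Back off if protection is universal or peptides go missing, and add heparin in small increments if you see no effect.

6. Trust most the regions that respond at the lowest dose and deepen at the next. Latecomers may be indirect. Unchanged regions could still make contact, because some protein may remain unbound.

7. Calculate the electrostatic surface of your structure. A basic patch supports direct binding, whereas protected neutral or disordered stretches may be folding or touching another protein. Confirm the important candidates with mutants.

The 5:1 figure rests on little evidence, and other groups have had varying outcomes, so check it in the pilot before committing the week.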